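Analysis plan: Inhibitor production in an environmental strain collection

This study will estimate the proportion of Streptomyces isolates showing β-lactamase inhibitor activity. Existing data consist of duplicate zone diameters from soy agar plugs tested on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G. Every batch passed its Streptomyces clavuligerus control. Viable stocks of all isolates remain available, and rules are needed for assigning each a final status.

No isolate will be classed as negative from the existing data. Doing so could understate the proportion, because incomplete enzyme inhibition probably leaves the lawn protected when penicillin is scarce. Neither duplicate agreement nor a strong control tests for that loss.

We will assay day 7–8 plugs, plus earlier and later samples where feasible, at 0, 6 and 60 µg/mL penicillin G. Valid batches must show confluent growth and inactive sterile plugs. Should 60 thin the lawn, the highest concentration permitting even growth will replace it.

Isolates with penicillin-dependent zones at both doses will count as candidates, and those active only at 60 as candidates with weaker or scarcer inhibitors. Those active without penicillin will be listed as antibiotic producers of unresolved inhibitor status. The rest will be "not detected" under the stated medium, ages and doses.

Confirmation will require methanol extracts to block nitrocefin hydrolysis by cell-free indicator extract, relative to solvent alone. We will report proportions at each dose separately, since evidence for 60 is limited and the frequency of missed producers is unknown.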